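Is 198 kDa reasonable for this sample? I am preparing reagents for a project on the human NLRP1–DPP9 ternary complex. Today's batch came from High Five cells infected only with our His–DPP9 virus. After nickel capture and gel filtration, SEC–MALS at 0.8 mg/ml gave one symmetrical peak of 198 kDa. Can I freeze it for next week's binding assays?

Yes, that is the expected DPP9 dimer. This mass is a warning when DPP9 has been copurified with NLRP1 FIIND. Cleaved FIIND releases too little UPA for ternary assembly, so unless UPA is expressed separately, for example as a SUMO fusion, you get a weak binary complex that survives purification but dissociates during SEC–MALS. Reports on that vary, so compare preparations with and without extra UPA when you reach assembly.

Your cells received only the DPP9 virus, so there was no partner to lose. Check purity on a gel and freeze your aliquots.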